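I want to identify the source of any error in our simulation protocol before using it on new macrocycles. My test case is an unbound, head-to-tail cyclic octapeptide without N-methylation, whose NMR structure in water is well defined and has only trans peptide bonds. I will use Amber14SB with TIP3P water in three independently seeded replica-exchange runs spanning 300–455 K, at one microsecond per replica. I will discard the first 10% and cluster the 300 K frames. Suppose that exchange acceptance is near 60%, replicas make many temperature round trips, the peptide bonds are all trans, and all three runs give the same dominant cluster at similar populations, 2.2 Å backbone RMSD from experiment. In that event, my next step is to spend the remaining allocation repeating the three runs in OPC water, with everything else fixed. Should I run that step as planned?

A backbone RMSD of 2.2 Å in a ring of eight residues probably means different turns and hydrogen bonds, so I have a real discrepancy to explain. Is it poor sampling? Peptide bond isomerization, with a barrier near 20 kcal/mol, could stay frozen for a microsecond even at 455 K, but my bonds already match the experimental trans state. Are those the only slow motions, though? A ψ angle turns easily in an open chain, but ring closure can force its neighbors to turn with it, raising the barrier. A replica could then travel up and down the ladder many times in one backbone basin. Different seeds face the same barrier, so matching populations would not expose it. That Amber14SB can hold an octapeptide this way even at 455 K is a finding from computational experiments, on a slim base of cases, and it remains unconfirmed for mine.

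Repeating everything in OPC could therefore consume the allocation while leaving sampling and energetics confounded, so I will postpone it and test for trapping. The saved trajectories will show, at almost no cost, whether the angles separating my cluster from the NMR structure ever flip and flip back within a replica. My next simulation will keep the force field and water fixed and raise the ceiling until those flips recur, with ω monitored so that heating does not introduce cis isomers. A cluster that fades at 300 K would point to sampling, whereas one that survives reversible crossings would make the water worth testing.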